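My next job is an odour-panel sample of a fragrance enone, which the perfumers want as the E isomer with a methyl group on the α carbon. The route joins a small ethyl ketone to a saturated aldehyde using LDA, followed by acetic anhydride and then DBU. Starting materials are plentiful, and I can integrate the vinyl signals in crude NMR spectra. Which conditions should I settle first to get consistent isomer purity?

Most people would start by screening DBU loading and time, expecting the elimination to deliver E whatever came before. That could miss the deciding variable. With complex polyketide ethyl ketones and LiTMP, enolization above −30 °C leads to around three parts E to one part Z, while a rise to just −50 °C gives excellent E selectivity. The precedent is slim and doesn't cover LDA or my small ketone, so I need my own comparison.

I'll set up two small flasks with internal probes. One gets 30 minutes at −78 °C and 20 minutes at −50 °C. The other differs only in warming above −30 °C. Both return to −78 °C for the aldehyde and get identical acetylation and elimination. I'll integrate before purifying the enones.

If both are clean E, I have latitude across that range. If they are similarly mixed, I'll examine the substrate and elimination, remembering that even −50 °C might be too warm. If the warm flask has more Z, the cold schedule goes into every batch.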